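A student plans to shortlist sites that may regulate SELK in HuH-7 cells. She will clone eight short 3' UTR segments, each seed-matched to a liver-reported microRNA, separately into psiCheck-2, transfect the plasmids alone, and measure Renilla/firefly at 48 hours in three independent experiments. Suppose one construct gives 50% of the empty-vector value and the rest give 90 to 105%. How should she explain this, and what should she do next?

In psiCheck-2 the insert lies in the Renilla 3' UTR, while firefly is expressed from the same plasmid. Differences in DNA uptake, cell number and lysis therefore largely cancel. Transfection reagent, serum and luciferase substrates can affect the readings, but all constructs share them and encode identical enzymes. They are unlikely to halve one ratio while leaving seven near the empty-vector value.

Because no mimic is added, the cells supply the microRNAs, and the strongest response could reflect the most abundant microRNA instead of the best binding site. Abundance varies by orders of magnitude, so this is quite plausible. It would undermine a ranking of intrinsic site strength, but the aim is to find sites that may operate in HuH-7 cells, where abundance is part of what makes a site effective. Similarly, the inactive segments may match microRNAs that are scarce in this line or too limited to repress a highly expressed reporter, so they are not excluded in other settings.

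The insert itself also does more than present a seed match. It may carry a protein-binding or destabilising element, create a new site at a cloning junction, or expose sequence that is folded away in the full SELK transcript. These effects could be twofold, although in a short segment chosen for its seed match, microRNA repression remains the leading explanation. They call for validation without invalidating the shortlist.

She should report that one segment confers about twofold repression in HuH-7 cells, consistent with targeting by an endogenous microRNA, while the other seven show little or none under these conditions. She should take that site forward, mutate its seed match and inhibit the candidate microRNA, expecting each to restore Renilla expression and the inhibitor to have no further effect on the mutant. Confirming the microRNA's expression, then testing the full-length UTR and endogenous SELK mRNA and protein after inhibition, would establish whether it regulates SELK itself.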